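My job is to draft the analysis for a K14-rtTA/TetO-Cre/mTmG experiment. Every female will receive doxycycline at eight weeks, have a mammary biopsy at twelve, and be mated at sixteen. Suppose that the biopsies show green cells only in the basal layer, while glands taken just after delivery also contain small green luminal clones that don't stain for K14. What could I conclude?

Any claim about ancestry would assume that the labeling machinery was dead throughout the chase, and nothing here measures that. When a suppressed activity persists, its effects look as though they arose without it.

Cell signaling offers a reminder. A drug aimed at the receptor that activates SMAD1/5 proteins only partly stops their response to TGF-β, possibly because a neighboring receptor steps in. Anyone assuming a complete block could wrongly decide that those proteins don't matter.

My assumed block is doxycycline withdrawal. If Cre reappeared in luminal cells, I would mistake fresh labeling for inherited labeling and overstate bipotency. Negative K14 staining wouldn't protect me, because the green outlasts whatever expression caused it.

This driver can in fact mark luminal cells during pregnancy without induction, however clean the virgin tissue. I could therefore write only that the clones probably reflect leak and do not establish basal origin. To go further, I need never-induced mice of the full genotype, matched for stage and parity. I'd subtract their mean clone count per amount of epithelium from ours, using mice as replicates. Only an excess could suggest basal origin, and even that might come from rare luminal cells labeled during the pulse.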